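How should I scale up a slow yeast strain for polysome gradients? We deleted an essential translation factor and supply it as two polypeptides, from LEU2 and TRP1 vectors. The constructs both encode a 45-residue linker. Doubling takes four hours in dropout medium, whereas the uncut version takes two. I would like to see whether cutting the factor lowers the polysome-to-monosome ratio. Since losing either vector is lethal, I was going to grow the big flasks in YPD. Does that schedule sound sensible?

**Best answer:** Keep selecting for both vectors all the way to harvest, including in the big flasks.

Losing a vector is lethal only while the gene remains divided. The linker DNA gives the constructs a place to recombine, which can recreate the whole factor and make one vector unnecessary. Full-length protein can show up after just one night without selection.

Relative to the original cells, revertants increase by 2^[t(1/Tr − 1/Ts)] in t hours. If their doubling time Tr is two hours and yours, Ts, is four, that means 64-fold per day. Their healthy polysomes would mask your defect.

1. Make all maintenance plates, starters, precultures and main cultures with 0.67% yeast nitrogen base, 2% glucose and supplements lacking leucine and tryptophan. This matters most.
2. Begin with glucose at 30°C, since a weakened strain may not tolerate heat or respiratory carbon sources.
3. Record a growth curve in this medium and budget Ts × log2(target OD/starting OD) for each stage. Going from 0.05 to 0.4 would take you twelve hours.
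4. Collect cells while that curve is still logarithmic. For more lysate, grow a larger volume.
5. Give the uncut control both markers and grow it in the same medium.
6. Immunoblot every lysate beside that control, using antibodies that recognise both polypeptides. Reject lysates with a full-length band, and be suspicious of any flask that grows surprisingly quickly.

Selection probably works by eliminating recombinants that have shed a marker. It cannot remove those that keep both, hence the blot. The overnight warning rests on limited, unquantified evidence, and the mechanism is unconfirmed, so your own blots are the test for your strain.

Don't assume that trimming the linker will solve this, as both polypeptides may need it to be stable. Rich plates remain fine for endpoint spot tests if you never grow anything on from them.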